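Turning up the condition that drives a process can reduce its yield, because unwanted changes respond too. Consider loading the drug doxorubicin into small surfactant vesicles. Heat ought to hurry it across their membranes, yet hot vesicles retain less than those at room temperature, probably because the gradient that attracts the drug leaks away. Only trying the milder condition reveals the loss.

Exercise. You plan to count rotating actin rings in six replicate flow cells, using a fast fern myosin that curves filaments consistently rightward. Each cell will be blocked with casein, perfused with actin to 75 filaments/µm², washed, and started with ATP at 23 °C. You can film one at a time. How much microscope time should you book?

Solution. The booking depends on how soon rings form, and that depends on a loading chosen with no milder comparison. Density is the counterpart of heat. It promotes the necessary collisions, but also appears to stabilise the perfusion-aligned streams that filaments must leave. The resemblance to vesicles is one of pattern only. Six replicates might all run slowly and agree on a misleadingly low count.

For one fast plant myosin, rings form best at about 15 filaments/µm², near the threshold of collective movement, and take around ten minutes. More actin hinders them well before saturation, and at 75, expect only scattered rings after half an hour or more. A longer booking therefore only partly helps.

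The fern motor may differ, so first compare 15 and 75 for 40 minutes each. If 15 gives mature rings by ten minutes, use it for all six replicates, and book two hours for 20-minute recordings, plus handling time.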